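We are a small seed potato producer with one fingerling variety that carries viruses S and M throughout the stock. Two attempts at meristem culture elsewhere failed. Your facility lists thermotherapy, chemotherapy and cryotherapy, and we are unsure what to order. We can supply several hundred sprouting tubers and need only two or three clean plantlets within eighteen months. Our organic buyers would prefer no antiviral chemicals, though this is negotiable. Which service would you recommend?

We recommend ordering chemotherapy followed by cryotherapy. Virus S is among the hardest potato viruses to remove by meristem culture, so after two failures a combined treatment is your best prospect.

We would establish cultures from your sprouts, grow them with the antiviral ribavirin at 100 mg/L for four weeks, then freeze 40 to 60 tips after 60 minutes in the cryoprotectant PVS2 and regrow them as separate lines. Even modest regrowth should supply your two or three plantlets.

The approximate schedule would be:

- Months 1 to 3 cover initial testing, establishment and multiplication.
- Months 4 to 7 cover treatment and regrowth.
- Months 8 to 12 cover RT-PCR testing for both viruses, first in plantlets and again in greenhouse plants, because treatment can temporarily hide an infection.

If the first tests find no clean lines, there should be just enough time for a second round, using longer ribavirin treatment plus thermotherapy before freezing.

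Ribavirin is used only on laboratory cultures, several generations before any tubers you sell. Explain that to your buyers, and get your organic certifier's agreement in writing before ordering, including how many generations must be grown organically.

If they object, choose thermotherapy followed by cryotherapy. This avoids antivirals, although it still uses cryoprotectant chemicals and clearance is less predictable. If the preference matters commercially and your budget allows, run both routes together and keep the antiviral-free lines if they test clean. We would not rely on heat or standard freezing alone.

If your variety also tolerates heat poorly, freezing alone may work with PVS2 extended to around 135 minutes, so that only 3 to 5% of tips regrow. Gentler exposures probably spare infected cells near the growing point. This route is less established, so we would check the timing on your variety, freeze at least 400 tips and test every plantlet.

About 20 to 30 tubers from your most vigorous, true-to-type plants will be plenty. Include any reports from the earlier attempts, since it helps to know whether the tips died or stayed infected. Ask for the initial screen to cover the other common viruses and potato spindle tuber viroid, which heat can favour.

Once you have clean plants, keep a backup in culture, check their tuber type, and multiply them under aphid-proof screen with separate tools, as your old stock could readily reinfect them.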